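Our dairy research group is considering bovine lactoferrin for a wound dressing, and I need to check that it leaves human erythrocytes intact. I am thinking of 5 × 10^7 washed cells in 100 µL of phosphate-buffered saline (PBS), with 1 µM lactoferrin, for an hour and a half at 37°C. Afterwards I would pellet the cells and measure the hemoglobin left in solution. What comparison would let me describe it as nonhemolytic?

The natural first move is to compare lactoferrin with PBS and accept a tie as harmless. Yet noticeable lysis of human erythrocytes has been reported in PBS itself under such conditions, with an implied reduction by bovine serum albumin (BSA). Should lactoferrin also cut that background, a tie could hide lysis of its own.

Put PBS wells and 1 µM BSA wells on one plate, together with time-zero and fully lysed samples. Matching the molarity is simply a starting point. When the two baselines coincide near time zero, you can compare against either.

When PBS is higher, do not switch automatically to BSA. Its protection may be peculiar to albumin, which would make an innocent protein look damaging. Rerun with triplicates of a second, unrelated inert protein at 1 µM. If that falls to the BSA level, use it as zero. If it does not, present both baselines and titrate the lactoferrin.

Describe lactoferrin as nonhemolytic under these conditions if it matches a confirmed zero or, where the controls disagree, stays at or below PBS with no rise across doses.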